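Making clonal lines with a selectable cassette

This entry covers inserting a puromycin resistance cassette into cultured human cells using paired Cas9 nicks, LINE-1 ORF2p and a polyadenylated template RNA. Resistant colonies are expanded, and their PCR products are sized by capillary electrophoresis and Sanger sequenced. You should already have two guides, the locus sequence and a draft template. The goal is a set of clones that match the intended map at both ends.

1. Make both primer binding sites about 30 nt long. ORF2p prefers poly(A) and extends mismatched primers, so the genomic flap can apparently prime on the tail. With a 13 nt site, expect only about half of first-strand junctions to be clean, even if the other end exceeds 95%. Around 30 nt can give roughly 80% with similar yield, whereas 50 nt can cost efficiency.

2. Sequence both junctions, giving the first-strand end most attention. Misprimed cassettes still express, so surviving puromycin does not establish accuracy.

3. Keep products that run tens of bases long or up to about 80 bp short. Discarding them hides real errors.

4. Compare extra bases with the full RNA. Sequence from between the first-strand site and the tail, often with an A/T run, suggests tail priming and favors lengthening that site. Tally deletions separately, since they may require different guides.

5. Recheck both ends after any redesign, and confirm the cassette with spanning long reads. These lengths rest on limited evidence, so measure accuracy and yield in independent transfections at your locus.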